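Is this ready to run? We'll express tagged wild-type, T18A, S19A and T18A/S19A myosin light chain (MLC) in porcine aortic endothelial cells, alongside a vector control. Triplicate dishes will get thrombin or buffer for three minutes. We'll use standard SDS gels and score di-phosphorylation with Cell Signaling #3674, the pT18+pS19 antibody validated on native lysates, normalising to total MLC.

Best answer: Your readout was validated on one kind of sample and will be interpreted on another. A signal can have a single source in the first simply because rival sources are scarce there. In nematodes, for example, a fatty acid dye's brightest spots are gut granules in normal late larvae, but mostly lipid droplets in freshly dormant daf-2 larvae, so the familiar rule misnames them.

Your rival source is S19A phosphorylated at T18 alone. Standard gels can't distinguish one phosphate from two, so you would score di-phosphorylation in a mutant that has none.

This antibody detects that form on blots, probably because pT18 supplies most of what it needs. You should see wild type and S19A, but neither T18A nor the double mutant. Before starting, add 10% gels containing 30 μM Phos-tag and 60 μM MnCl2 to the plan. Soak them in transfer buffer with 2 mM EDTA for 30 minutes, then without EDTA for 15, and transfer. Confirm that the #3674 signal from S19A lies at the mono-phosphorylated position. Score di-phosphorylation from a parallel total-MLC blot, as the two-phosphate band's share of all three tagged forms.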